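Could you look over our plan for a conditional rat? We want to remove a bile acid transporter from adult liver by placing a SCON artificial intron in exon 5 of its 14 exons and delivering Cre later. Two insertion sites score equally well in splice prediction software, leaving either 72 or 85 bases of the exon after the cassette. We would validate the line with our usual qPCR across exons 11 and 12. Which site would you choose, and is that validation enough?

Favour the 85-base site, and add an assay. The cassette's donor can join exon 6 directly, dropping the rest of exon 5. In your rats this might affect a minority of transcripts before Cre and virtually all afterwards. Those messages still contain exons 11 and 12, so your usual assay would count them as intact.

Losing 72 bases keeps the reading frame and could leave a working transporter. Losing 85 shifts it, which should disable the product without preventing the skip.

Splicing results vary between labs, so test liver from wild-type rats and from homozygotes with and without Cre:

1. Run qPCR across the native exon 5–6 junction beside your 11–12 assay. Express each as 100 × 2^(−ΔΔCt) percent of wild type, and look for a shortfall at 5–6.
2. Amplify cDNA from exon 4 to exons 6 and 7. Sequence every band, especially one 85 bases short.
3. Blot for the transporter if you have an antibody.

Translate the predicted skipped message now, and if it reaches an early stop, order the 85-base design.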